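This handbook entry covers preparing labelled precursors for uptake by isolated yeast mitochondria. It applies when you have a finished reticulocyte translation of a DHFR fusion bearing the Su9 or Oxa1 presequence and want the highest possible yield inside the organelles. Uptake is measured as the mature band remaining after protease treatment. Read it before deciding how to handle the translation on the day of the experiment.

1. Skip ammonium sulfate precipitation and urea. Although they unfold DHFR, they can reduce import with these strong presequences, probably by removing the lysate's targeting factors.
2. Leave the lysate undiluted, because diluted precursor can aggregate within minutes.
3. Warm the mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH so that import starts promptly.
4. Add the lysate directly and mix at once.
5. Adopt urea only if it increases protected mature signal from a split translation, since few substrates have been tested.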